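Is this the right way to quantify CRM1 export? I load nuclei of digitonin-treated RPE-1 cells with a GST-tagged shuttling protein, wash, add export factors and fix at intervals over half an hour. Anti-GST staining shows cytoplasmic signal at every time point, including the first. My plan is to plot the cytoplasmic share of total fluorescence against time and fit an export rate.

The standard approach uses detergent-free buffer and treats cytoplasmic signal as exported protein, but cargo that stuck to cell remnants during loading looks just the same. Signal at your first time point suggests this is happening.

Include 0.01% Triton X-100 during both loading and export. That sounds risky, yet the effect depends on dose: 0.25% opens nuclei to antibodies, whereas 0.01% can curb sticking and preserve the barrier.

Load for 60 minutes at room temperature and wash without fixing. Add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and 0.01% Triton. Fix at intervals and plot nuclear cargo divided by DNA stain for at least 30 cells per point.

The benefit has little formal support, so try no blocker and 1% BSA alongside. BSA is a close second, but don't count on 0.1%. After the entire incubation, PARP staining without added detergent should be negative, with 0.25% Triton giving a positive control. Nuclei must also exclude a cargo-sized dextran and retain cargo without export factors. Otherwise, lower the Triton or switch to BSA.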